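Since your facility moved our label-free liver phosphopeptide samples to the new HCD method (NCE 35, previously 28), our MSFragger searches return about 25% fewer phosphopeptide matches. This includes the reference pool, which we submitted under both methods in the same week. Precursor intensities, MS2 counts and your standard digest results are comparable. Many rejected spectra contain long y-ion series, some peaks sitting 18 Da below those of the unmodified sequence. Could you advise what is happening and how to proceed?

The higher collision energy is most likely stripping phosphoric acid (98 Da) from phosphoserine and phosphothreonine fragments. That leaves them 18 Da below the unmodified sequence, where a conventional search misses them. Our standard digest would not reveal this.

- Search both reference pool runs again in labile mode at the same FDR. Remove phosphate from the variable modifications, since keeping it tends to cost matches at NCE 35, where little stays attached. Use offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, delta mass localization and a fragment remainder of -18.01056 Da. Report shifts as variable modifications. If the gap largely closes, including for unique peptides, reprocess all samples that way.
- Localize separately with PTMProphet in lability mode, omitting the phosphoric acid loss, because ordinary water loss gives the same mass.
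- If identifications or localization remain poor, ask us to rerun the remaining material at NCE 28.

Keep one method for the rest of this study, and avoid quantifying across methods, since sensitivity differences could resemble biological changes.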